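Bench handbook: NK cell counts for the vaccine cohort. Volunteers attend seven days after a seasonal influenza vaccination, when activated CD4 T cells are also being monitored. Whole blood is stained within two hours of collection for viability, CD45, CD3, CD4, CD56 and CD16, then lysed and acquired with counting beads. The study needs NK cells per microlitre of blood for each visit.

Use the conventional CD3−CD56+ gate. It becomes unreliable after NK cells have been cultured in direct contact with activated T cells, when they can acquire surface CD3. These samples are stained fresh, with no culture step, so neither a tracking dye nor a widened gate is needed.

1. Mix the blood and pipette it accurately, because volume errors pass straight into the count.
2. Gate live CD45+ singlet lymphocytes to remove debris, dead cells and doublets.
3. Select CD3-negative cells, using the clear separation from the T cell population. This removes CD56+ T cells, which would otherwise inflate the result.
4. Count the CD56+ cells, including both bright and dim subsets. Use CD16 to describe them without requiring it, since some NK cells lack it.
5. Calculate cells per microlitre as (NK events/bead events) × (beads added/microlitres of blood stained). The beads correct for acquiring only part of the tube.
6. Apply the same gating rules at every visit, so that changes reflect the volunteer rather than the analysis.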